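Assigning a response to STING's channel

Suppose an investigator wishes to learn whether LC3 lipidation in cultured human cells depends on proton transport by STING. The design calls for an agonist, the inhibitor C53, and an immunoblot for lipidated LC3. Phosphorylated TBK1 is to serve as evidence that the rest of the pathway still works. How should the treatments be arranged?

Apply the agonist first, and introduce C53 between STING's arrival at the Golgi and the onset of lipidation. Lipidation lost under these conditions likely reflects blocked proton transport.

When the compounds are applied together to fibroblasts or U2OS cells, STING does not reach the Golgi, which could itself eliminate lipidation. TBK1 phosphorylation can continue and so offers no assurance of normal trafficking. As laboratories differ in observing this defect, image both schedules in the chosen cells at the chosen dose. Interpret only conditions that preserve passage into and out of the Golgi.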